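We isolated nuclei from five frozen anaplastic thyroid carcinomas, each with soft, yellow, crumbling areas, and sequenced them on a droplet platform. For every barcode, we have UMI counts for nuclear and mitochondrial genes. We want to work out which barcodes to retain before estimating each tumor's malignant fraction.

A droplet captures a nucleus plus whatever accompanies it. With M mitochondrial UMIs and N others, the mitochondrial percentage is 100 × M / (M + N). Nuclei lack mitochondria, hence the customary 5% limit. But mitochondrial RNA can accompany nuclei through either poor isolation or death inside the patient, so this ratio cannot identify the cause. Where malignant cells were dying, that limit may erase most of them. Therefore, cut near 50%, a provisional ceiling, and cluster. Retain mitochondria-rich populations supported by lineage markers, inferred copy number and cleaved caspase-3 in adjacent sections. Drop low-complexity clusters without lineages.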